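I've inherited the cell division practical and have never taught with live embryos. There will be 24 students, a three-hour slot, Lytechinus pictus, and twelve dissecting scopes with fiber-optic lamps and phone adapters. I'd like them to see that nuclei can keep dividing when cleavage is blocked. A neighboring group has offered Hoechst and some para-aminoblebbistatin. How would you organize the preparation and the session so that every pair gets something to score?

Borrow one fluorescence microscope with a DAPI filter, because fiber-optic lamps won't show Hoechst. Pairs can score cleavage on their dissecting scopes, then take eight-minute turns photographing nuclei. Failing that, supply fluorescence images taken beforehand.

About five minutes of intense fiber-optic light can restart cleavage, apparently by inactivating para-aminoblebbistatin. Keep dishes cool under foil, and have students view small samples briefly in dim light, then discard them.

Rehearse a week ahead at 18°C, trying 50 and 100 µM (50 may allow furrowing) from 20 minutes after fertilization, with matched DMSO controls and about 1 µg/mL Hoechst 33342. Safe viewing time is uncertain, so test your lamps on your embryos. Fix some in formaldehyde as a backup.

On the day, spawn several adults and start treated and control batches two hours before class. Students fertilize their own eggs on arrival, treat them, and examine yours while awaiting cleavage at roughly 90 minutes. Have each pair score 50 embryos per condition, then look for two or four nuclei in uncleaved cells.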